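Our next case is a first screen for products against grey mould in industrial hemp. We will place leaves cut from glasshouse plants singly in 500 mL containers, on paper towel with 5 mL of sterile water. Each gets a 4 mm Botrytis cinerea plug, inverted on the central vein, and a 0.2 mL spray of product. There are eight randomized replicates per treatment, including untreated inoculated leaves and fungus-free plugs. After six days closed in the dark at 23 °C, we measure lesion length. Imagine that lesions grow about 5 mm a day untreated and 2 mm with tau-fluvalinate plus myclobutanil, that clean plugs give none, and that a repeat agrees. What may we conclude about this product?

The clean plugs tell us that the lesions come from the fungus, and randomized replicates with an agreeing repeat make chance an unlikely explanation for so large a difference. Over six days, the rates correspond to lesions of roughly 30 mm untreated and 12 mm treated.

We might wonder whether cut leaves kept in darkness lose some of their defences. They probably do, so lesions may spread at a different rate from those on whole plants. However, treated and untreated leaves share those conditions, and to create a false effect the product would have to work only on detached tissue. Myclobutanil acts directly on the fungus by blocking ergosterol synthesis, so we have little reason to expect that. It is also the likely source of the activity, since tau-fluvalinate is an insecticide and miticide.

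We may conclude that the product slows grey mould lesion growth on detached hemp leaves by about 60% at the dose tested. It passes our first screen and deserves to go forward to whole-plant trials.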